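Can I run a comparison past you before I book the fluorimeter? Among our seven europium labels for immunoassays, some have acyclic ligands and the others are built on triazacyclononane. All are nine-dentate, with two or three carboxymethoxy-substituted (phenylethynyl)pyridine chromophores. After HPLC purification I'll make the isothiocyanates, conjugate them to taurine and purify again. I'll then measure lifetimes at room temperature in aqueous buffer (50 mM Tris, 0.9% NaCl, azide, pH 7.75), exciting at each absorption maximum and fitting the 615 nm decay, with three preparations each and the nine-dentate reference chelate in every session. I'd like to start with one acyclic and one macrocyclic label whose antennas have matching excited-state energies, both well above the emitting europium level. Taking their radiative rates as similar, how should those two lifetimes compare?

I'd expect the two lifetimes to be about the same, probably somewhere around a millisecond as a rough estimate.

The lifetime is the reciprocal of the radiative rate plus all the non-radiative rates. You're taking the radiative rates as similar, so a large difference would need a loss pathway that one label has and the other lacks. Back-transfer to the antenna is the usual candidate with these chromophores, but your antenna levels match and sit well above the emitting level, so it should be slow in both at room temperature.

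The other thing I'd think about is water, since O–H vibrations quench europium efficiently. One directly bound water molecule adds roughly 1 per millisecond to the decay rate, enough to halve a lifetime of this size. If the acyclic ligand left a site open and the macrocycle didn't, you would certainly see it. But both are nine-dentate, which fills europium's usual coordination sphere, so neither should have appreciable bound water. The taurine is attached through the peripheral isothiocyanate and shouldn't displace a donor. That leaves water outside the coordination sphere, which contributes only about 0.2–0.3 per millisecond and acts on both labels in the same buffer. Slight differences in shielding would change only a fraction of that, so I wouldn't expect water to separate the pair much.

Differences in absorption or in how efficiently each antenna feeds the metal could make one label brighter, but they won't alter the decay once europium is excited. The macrocycle may also be more resistant to dissociation, but that happens far too slowly to affect a millisecond decay.

Go ahead and book the instrument. You should see two essentially single-exponential decays at 615 nm, with lifetimes within roughly 10–20% of each other.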